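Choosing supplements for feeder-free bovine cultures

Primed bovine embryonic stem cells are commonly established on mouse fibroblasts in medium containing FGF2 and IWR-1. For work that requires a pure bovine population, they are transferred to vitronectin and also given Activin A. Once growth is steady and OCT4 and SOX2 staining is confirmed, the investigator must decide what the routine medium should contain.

Withdraw IWR-1 afresh in the new system, with and without a WNT challenge. Maintain four cultures, receiving 2.5 µM IWR-1, 3 µM CHIR99021, both or neither, and stain after four to five passages. Only CHIR99021 alone should extinguish OCT4 and SOX2.

Copying the original recipe overlooks why the inhibitor was needed: it appears to oppose WNT from the feeders, which are now gone. Findings are mixed across laboratories and support only short-term omission, so verify the pattern in at least two of your own lines.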